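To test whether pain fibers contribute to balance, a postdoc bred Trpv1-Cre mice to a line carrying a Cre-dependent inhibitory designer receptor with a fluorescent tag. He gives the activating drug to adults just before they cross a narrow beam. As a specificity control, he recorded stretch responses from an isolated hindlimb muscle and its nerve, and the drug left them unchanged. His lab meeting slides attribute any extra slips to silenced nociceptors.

Testing a leg nerve is customary, but it assumes that proprioceptors are alike across muscles. They differ genetically in what they express: some supplying the back transcribe Trpv1 prenatally, so this cross can leave them carrying the silencer for life. The drug could therefore weaken trunk feedback while leg recordings stay normal. He should look for the tag in parvalbumin neurons of T6-T9 ganglia, in erector spinae spindle endings and in VGLUT1 boutons on median motor column neurons, using limb counterparts for comparison. Labeling there would prevent him from blaming slips on nociceptors alone.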